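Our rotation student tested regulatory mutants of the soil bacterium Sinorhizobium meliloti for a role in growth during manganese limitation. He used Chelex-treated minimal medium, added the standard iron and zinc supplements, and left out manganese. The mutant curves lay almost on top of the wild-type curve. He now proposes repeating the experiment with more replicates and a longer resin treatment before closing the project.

Stripping harder and adding replicates is the usual first response, but neither removes the iron he adds afterward. Iron at only 1 µM can compensate for a mutant's poor tolerance of manganese scarcity.

He should instead withhold iron, zinc and manganese together, keeping magnesium and calcium. After an overnight preculture in that base, he should dilute 1:100 into unsupplemented wells, wells with 1 µM of each single metal, and wells with all three.

A pilot should include a known sensitive mutant if one exists. If wild type scarcely grows, he should use the lowest workable supplement and make sure the control mutant still lags.

The score is the mutant's blank-corrected optical density over wild type's, taken before the curves flatten. A low ratio that manganese lifts toward one marks a candidate, whether or not iron lifts it too. The iron wells also test whether masking, known for a single staphylococcal gene, occurs here.

Before attributing a defect to manganese, he should show that it grows larger without manganese importers, using the importer-deficient parent for comparison.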